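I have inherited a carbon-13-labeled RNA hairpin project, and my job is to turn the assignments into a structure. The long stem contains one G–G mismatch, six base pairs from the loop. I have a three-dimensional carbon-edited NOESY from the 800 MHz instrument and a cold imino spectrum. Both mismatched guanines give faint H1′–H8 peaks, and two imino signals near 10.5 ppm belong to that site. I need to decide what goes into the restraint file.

Such spectra arise when paired guanines trade syn and anti roles, broadening away the strong syn NOE. Carbon editing won't prevent that, so I can't justify two anti restraints. I'll start from an exchanging Hoogsteen pair, with the anti imino bonded and the syn imino exposed but visible in the cold. To test it, I need a hairpin with N1-methylguanosine at one mismatch position, trapping that residue syn. Its C8 should lie roughly 4 ppm downfield of anti values. If the exposed imino vanishes while the others barely move, I've probably caught an existing state.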